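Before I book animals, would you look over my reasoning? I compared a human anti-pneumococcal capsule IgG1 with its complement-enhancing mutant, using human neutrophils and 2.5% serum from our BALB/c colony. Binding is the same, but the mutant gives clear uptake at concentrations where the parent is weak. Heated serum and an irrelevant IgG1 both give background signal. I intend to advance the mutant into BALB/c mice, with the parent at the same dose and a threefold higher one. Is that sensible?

Your serum comes from the same mouse strain that will receive the antibodies. A mutant's lead can be overstated when it is measured only with human complement, because the parent may perform better in mouse serum. Here the parent has already had that chance, and the heated control shows that uptake depends on complement. Using human neutrophils does not change the complement source. Take the curves as showing a real advantage with the recipient's complement, and advance the mutant as planned. Your two parent doses will show how much of it carries into protection.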